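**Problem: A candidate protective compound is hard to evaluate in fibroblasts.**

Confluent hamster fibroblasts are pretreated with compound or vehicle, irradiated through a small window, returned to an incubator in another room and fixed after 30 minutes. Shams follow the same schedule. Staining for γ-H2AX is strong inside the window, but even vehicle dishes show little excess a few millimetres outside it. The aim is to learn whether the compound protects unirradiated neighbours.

**Possible cause:** The return trip may have weakened the response you want to inhibit. Cells appear to rebuild the bystander signal as they pass it along, using messengers that accumulate just above the monolayer. Movement probably disperses these into the bulk medium, which costs more than it gains in delivery. Identically handled shams cannot compensate, since they never had a radiation-induced signal.

**Remedy:** The first step matters most.

1. Add compounds before exposure. Keep dishes warm and completely still from irradiation until fixation, and do not replace the medium.
2. If routine transport is unavoidable, compare moved and stationary dishes at one fixation time, with shams for each. Without this comparison, label transported results as probable underestimates.
3. Place radiosensitive film under the dish and define the border at two thirds of maximum intensity. Confirm that a dose at the film's detection limit causes no response.
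4. Score 100 × positive nuclei / total nuclei per distance bin and subtract the sham percentage. Expect small scores, around a tenth of nuclei or fewer, and verify low-magnification scoring against high-magnification foci measurements.
5. Over a band defined in advance, such as 1.5–3 mm, calculate handling bias as stationary excess minus moved excess. Retain absolute values if you also normalise to the border.
6. Run time and dose series before choosing assay conditions. The response may take hours to peak and may not grow with dose.
7. Test the relay with hemichannel or purinergic blockers. Anything in the medium, including your compound, also reaches irradiated cells. To isolate bystander signalling, locally electroporate impermeant calcium, IP3 or reactive oxygen inhibitors outside the field before exposure, with vehicle controls.

**Limits:** Support for the movement effect is narrow, and dilution is an inferred explanation. It may not apply to fibroblasts, sparse cultures, later times or medium transfer. No general correction factor exists, so use step 5 to check your own system.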